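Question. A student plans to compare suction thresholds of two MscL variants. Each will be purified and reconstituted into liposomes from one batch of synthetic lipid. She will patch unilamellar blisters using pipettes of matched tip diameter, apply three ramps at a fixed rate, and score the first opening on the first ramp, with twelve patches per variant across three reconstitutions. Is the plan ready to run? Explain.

Model answer. The obvious concern is that tension depends on patch radius as well as suction, but matched tips guard against a systematic difference.

Less obviously, she scores the first loading. If another structure initially bears the force, unlike sensors can appear equally insensitive. In cell-attached neuronal patches, early ramps often give partial MscL responses with similar thresholds, and a mutation's effect shows only in the full responses that follow repeated suction. The probable cause is a cytoskeleton that resists stretch at first.

That requires cellular scaffolding attached to the membrane. These liposomes consist of lipid and purified channel, so the bilayer bears the load from the first ramp. She can run the plan as written and compare the first-ramp thresholds.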